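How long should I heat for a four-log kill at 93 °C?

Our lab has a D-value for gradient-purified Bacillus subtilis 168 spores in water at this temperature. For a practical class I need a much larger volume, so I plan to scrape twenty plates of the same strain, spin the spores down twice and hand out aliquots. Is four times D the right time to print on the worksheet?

That will probably be too short. Spores scraped from plates and barely washed die more slowly in hot water than gradient-purified ones, even within one harvest. Finding equal germination, core water or calcium dipicolinate would not rule this out.

Prepare the class stock first, heat it at 93 °C and count survivors at intervals. Plot log10(survivors/starting count) and find where it crosses −4, since the line may bend. Add warm-up time and a batch margin, then confirm with that stock in the coldest tube. Print that time.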